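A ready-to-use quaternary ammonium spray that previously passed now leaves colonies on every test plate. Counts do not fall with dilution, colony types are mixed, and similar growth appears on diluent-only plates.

The diluent is most likely contaminated. Every dilution adds the same contaminants, which explains the flat counts and mixed growth on the blanks. The run is invalid and says nothing about the spray.

To confirm, incubate unopened agar plates alongside plates spread with the old diluent and with fresh sterile diluent, using new tips and spreaders. Growth only from the old diluent identifies the source, while growth on unopened plates implicates the agar. If both diluents give growth, or neither does, check tips, tubes, spreaders and handling.

Replace the diluent and any neutralizer prepared with it, review the autoclave record, and clean and sterilize any bottle-top dispenser, which can reseed fresh stock. Once the blanks are clean, repeat with single-use aliquots and a purity-checked culture.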